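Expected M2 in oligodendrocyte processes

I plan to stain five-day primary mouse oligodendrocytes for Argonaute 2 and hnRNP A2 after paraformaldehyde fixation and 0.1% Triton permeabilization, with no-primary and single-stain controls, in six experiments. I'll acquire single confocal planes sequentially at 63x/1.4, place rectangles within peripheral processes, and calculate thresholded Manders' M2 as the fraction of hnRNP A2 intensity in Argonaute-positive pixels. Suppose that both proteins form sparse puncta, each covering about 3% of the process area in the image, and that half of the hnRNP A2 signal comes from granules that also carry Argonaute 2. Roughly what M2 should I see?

Let's follow an hnRNP A2 molecule riding in a granule along a process. Until fixation it is bound to RNA, with or without Argonaute 2 alongside. During the brief move from the incubator it cools a little, and then paraformaldehyde crosslinks it to its neighbours over several minutes. By the time Triton arrives, it is anchored, and it stays put through the washes and antibody incubations.

Could its company change on the way? Stress can reorganise RNA granules, but that generally takes many minutes of a substantial insult, which routine prompt fixation doesn't supply. Mild permeabilization might remove some free protein, but crosslinked granules should survive. To move our answer much, we would need to lose one class of granule preferentially, and we have no reason to expect that. Our molecule is also stationary between the sequential scans, so the two channels see the same arrangement.

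Now suppose our molecule sits in a granule without Argonaute. It could still land in an Argonaute-positive pixel by chance, and Manders' coefficient would count it. How often? Argonaute covers about 3% of the process area, and because that figure is measured in the image, it already includes optical blur. The unassociated half of the signal therefore contributes about 0.5 × 0.03, or 0.015. Even if both proteins were confined to a third of the process, that would rise only to about 0.045. Chance overlap would need far denser staining to rival the real association.

Adding the shared half to the chance contribution gives us 0.5 + 0.015, so we should see an M2 of roughly 0.5, compared with about 0.03 for unrelated puncta. Thresholds that trim the dim edges of Argonaute puncta may bring it a little lower, but the value should fairly reflect the half of hnRNP A2 signal that is in shared granules.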